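How much is already happening in a control to which you have done nothing? I ask every student this sooner or later.

Physiologists play sounds to mice to see an auditory synapse weaken with use. In one hybrid strain it scarcely weakens at all. Those neurons fire rapidly even in silence, so the synapse is probably tired before the sound begins.

Microbiologists feed acetate to engineered bacteria to make butanediol, adding yeast extract to encourage growth. The extract itself becomes product, so acetate adds little. An acetate-free flask reveals this, but curing it takes a different broth. Each experimenter is offering something that the system already gets elsewhere. Now to your project.

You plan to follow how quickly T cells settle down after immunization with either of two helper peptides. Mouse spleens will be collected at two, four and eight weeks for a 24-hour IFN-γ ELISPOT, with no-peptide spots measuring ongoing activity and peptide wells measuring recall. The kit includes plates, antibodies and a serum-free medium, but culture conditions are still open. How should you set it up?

Your no-peptide well is the silent interval, and it measures the mouse only if the culture contributes no stimulus. The kit medium could be your yeast extract. Such formulas can stimulate cells from one immunization group while sparing another, probably through cross-reactivity with some ingredient. You might announce that one peptide keeps cells active for weeks when you had woken them yourself.

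Follow the microbiologists and simplify the broth. Base RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, pyruvate and antibiotics carries splenocytes through 24 hours without serum or albumin. Use it from resuspension onward, and freeze spare cells from every mouse. If you want the kit medium, first run both groups' cells in both media, side by side, with no, irrelevant and matching peptide. Should background vanish in RPMI while recall remains, call it medium-dependent and keep the whole time course in RPMI.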